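Reading "every cargo was delayed" as "export is impaired" is premature. When fluorescent cargoes in starved cells are all unhooked from one kind of tether, slow unhooking could delay them all. Whether it does remains uncertain, but more such cargoes cannot decide.

Repeated reconstructions of an ancient protein can likewise all date a mutation too early, because one thinly sampled alignment disguises several later origins as one. Both cases multiply results without varying their weakest ingredient.

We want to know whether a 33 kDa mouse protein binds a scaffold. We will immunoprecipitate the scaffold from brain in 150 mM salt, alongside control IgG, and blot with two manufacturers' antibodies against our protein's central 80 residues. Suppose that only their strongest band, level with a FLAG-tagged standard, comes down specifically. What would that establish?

Again, two answers pass through one fallible step, so the second adds little assurance.

- The common tether or alignment corresponds to the central 80 residues.
- Extra cargoes or reconstructions correspond to the second antibody.
- The false defect or date corresponds to a binding partner wrongly named.

The result would establish that something immunoreactive accompanies the scaffold. Overlapping antibodies can probably share a strong off-target. Separately, FLAG can slow migration more than its mass predicts, so our protein could be a weaker, lower band that stays unbound.

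Before claiming an interaction, test each band in the input. Add an antibody against a terminus, and compare tagged, untagged and empty-vector transfections. Probe equally loaded wild-type and verified knockout brain with every antibody. Identify the band that is lost with all of them and fits the untagged position, then see whether that band comes down with the scaffold.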